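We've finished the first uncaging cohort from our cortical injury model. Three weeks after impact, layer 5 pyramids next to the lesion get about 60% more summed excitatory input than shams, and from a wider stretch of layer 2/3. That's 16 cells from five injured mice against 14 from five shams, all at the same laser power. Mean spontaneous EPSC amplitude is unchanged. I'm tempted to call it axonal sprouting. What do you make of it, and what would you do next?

Sprouting is plausible, but first exclude hyperexcitable or disinhibited presynaptic cells. If injured layer 2/3 neurons fire more per flash, or from farther away, maps become both stronger and wider. Flashes also fire parvalbumin (PV) interneurons, which probably suppress neighboring spikes, so losing them could mimic sprouting. Unchanged spontaneous amplitude argues against larger synapses but can't separate these explanations.

1. Record cell-attached excitation profiles in layers 2/3 and 5, using your mapping solution with inhibition intact and about ten cells per layer per group. If firing differs, remap at powers that match it, or test whether silencing PV cells with halorhodopsin during flashes closes the gap.
2. Check existing traces for late, variable EPSCs suggesting polysynaptic recruitment. If present, use 4 mM calcium, 4 mM magnesium and an NMDA blocker.
3. Confirm the effect with mouse as the statistical unit.
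4. If it survives, compare paired-pulse ratios for release changes, and measure axon length and boutons in filled layer 2/3 cells.

Until then, call it increased functional input.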